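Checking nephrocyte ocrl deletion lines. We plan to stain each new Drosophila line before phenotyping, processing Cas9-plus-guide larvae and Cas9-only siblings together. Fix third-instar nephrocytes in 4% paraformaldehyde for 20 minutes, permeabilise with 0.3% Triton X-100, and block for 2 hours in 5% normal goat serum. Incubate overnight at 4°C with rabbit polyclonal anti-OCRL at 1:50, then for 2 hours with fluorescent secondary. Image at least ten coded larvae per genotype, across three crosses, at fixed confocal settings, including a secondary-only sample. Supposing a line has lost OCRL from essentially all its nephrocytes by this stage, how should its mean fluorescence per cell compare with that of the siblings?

Mean fluorescence per cell should be clearly lower in the deletion line than in its Cas9-only siblings, falling towards background, though probably not all the way to the secondary-only level.

Sibling nephrocytes contain OCRL and will give specific signal plus background. Cells that have lost the protein will give background alone. As the loss affects essentially all nephrocytes, the whole distribution should shift down, with few cells retaining sibling-level staining.

A polyclonal antibody at 1:50 may also bind other proteins. Those should be present in both genotypes, however, and with joint processing and fixed settings they add a similar amount to each. This raises the floor and shrinks the percentage drop without changing its direction. To hide the loss, off-target binding would have to account for nearly all the sibling signal, and nothing here suggests that it does. The comparison with deleted cells is itself the appropriate test of specificity, since the signal that disappears is the part that depends on OCRL.

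Average the cells within each larva, subtract the secondary-only value, and compare genotypes using larvae as replicates, checking that the drop appears in all three crosses. The secondary-only sample measures autofluorescence and secondary binding only, so faint staining above it need not mean that OCRL remains. Take lines with a consistent, marked reduction forward to phenotyping.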